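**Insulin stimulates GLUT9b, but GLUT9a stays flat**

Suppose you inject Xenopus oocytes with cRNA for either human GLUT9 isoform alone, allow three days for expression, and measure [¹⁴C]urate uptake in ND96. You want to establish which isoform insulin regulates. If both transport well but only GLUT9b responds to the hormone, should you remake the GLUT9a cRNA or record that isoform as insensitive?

**Diagnosis:** Neither step is warranted, because this pattern is expected in ND96. With only the oocyte's receptor present, GLUT9a has no measurable insulin response in that buffer's 2 mM K⁺. Leave K⁺ out and insulin approximately triples its uptake, putting it ahead of GLUT9b by fold change. Enhanced receptor signaling might be responsible, but that idea has not been tested.

**Fix:**

1. Continue using ND96 for the three days of expression, since prolonged K⁺ deprivation runs down ion gradients.
2. Prepare 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4.
3. Rinse the oocytes into this medium. Use it for both the 1 μM insulin treatment and the uptake period, at about 25°C.
4. Run untreated groups alongside, and subtract the corresponding water-injected background from every group.

**Reporting:** Basal uptake is similar for the isoforms in ND96, whereas GLUT9b starts almost three times higher than GLUT9a in the new medium. Ratios alone can therefore mislead. Present treated minus untreated uptake beside each ratio, and attach the buffer's name to any ranking.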